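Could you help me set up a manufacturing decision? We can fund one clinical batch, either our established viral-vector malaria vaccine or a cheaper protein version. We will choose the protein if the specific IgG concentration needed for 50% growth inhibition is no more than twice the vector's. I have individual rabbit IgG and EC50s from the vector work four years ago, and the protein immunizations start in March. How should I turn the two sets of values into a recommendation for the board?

Add a vector group to the March immunizations before building any decision rule. An unchanged vaccine can yield EC50s two- to threefold apart in different rabbit cohorts, which could carry either product across your threshold. Normalizing to specific IgG and rerunning the old tubes will not correct this. The evidence comes from few animals and one antigen, so your shift could have another size or direction.

1. Randomize a single delivery among protein, vector on its original regimen, and negative controls. Use one facility and equal intervals from last dose to bleed.
2. Estimate s, the standard deviation of log EC50, from your old animals. Choose n per group so that t × s × √(2/n), with t being Student's critical value, is well below log 2.
3. Quantify and titrate everything together, obtaining one EC50 per rabbit.
4. Calculate the protein-to-vector geometric mean ratio from March animals alone. Recommend the protein if its upper confidence limit is below two.

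Keep the old IgG outside that calculation. Changed values on retesting suggest drift or storage damage, while stable values that differ from the March vector group suggest cohort or lot effects.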